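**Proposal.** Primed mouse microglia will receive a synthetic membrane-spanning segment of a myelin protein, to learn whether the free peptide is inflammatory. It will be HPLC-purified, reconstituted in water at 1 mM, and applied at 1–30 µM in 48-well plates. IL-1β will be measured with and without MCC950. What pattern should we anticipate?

**Review.** This design relies on a lipid-loving molecule dissolving unaided. Such compounds often persist as specks of solid, which withhold part of the dose and can alarm cells that ingest them.

Microglia are avid phagocytes, so I suspect you could see little at low doses and MCC950-sensitive release at high ones. That would say little about free peptide.

The precedent is synthetic candidalysin, whose water stocks can be mostly microparticles, with understated activity and possibly spurious NLRP3 dependence. It is best started in neat DMSO and tested near 1 µM and lower. Results vary among groups, so find out whether your segment behaves similarly. Dissolve a fresh portion in neat DMSO at 1 mM, extend the titration down to 0.1 µM, and match the vehicle. Compare both preparations at 200× and with MCC950. Sensitivity confined to the particulate one would point to an artefact.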